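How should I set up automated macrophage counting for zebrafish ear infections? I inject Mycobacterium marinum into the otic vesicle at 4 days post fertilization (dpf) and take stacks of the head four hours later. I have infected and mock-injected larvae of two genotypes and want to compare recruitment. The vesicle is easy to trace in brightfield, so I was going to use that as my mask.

Enlarge that mask. By 4 dpf, many arriving macrophages stay around the vesicle, so even an empty-looking ear may have attracted cells. Your mask would suit injections at 3 dpf, but here it could hide a genotype difference.

Nobody has established the size of the undercount, so let your wild types set the margin. Plot cell density outward from the wall, and stop where infected and mock curves converge. Apply that margin to every larva, save the inner and outer counts, and sum them. Then compare genotypes using mean infected totals minus mean mock totals.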